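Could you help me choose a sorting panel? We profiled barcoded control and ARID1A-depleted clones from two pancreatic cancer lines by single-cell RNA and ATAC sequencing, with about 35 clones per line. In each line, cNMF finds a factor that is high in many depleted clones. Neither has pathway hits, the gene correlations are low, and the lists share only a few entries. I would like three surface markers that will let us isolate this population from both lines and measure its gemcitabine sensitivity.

First establish whether there is a common population to sort. NMF can build one factor from cells that each derepress different genes. Three markers would then capture small, dissimilar subsets, and your drug assay would not represent the factor. Work through this plan in each line.

1. Factorize controls and depleted clones jointly, with each cell's usages totaling one. Verify the increase with depletion, and see whether baseline identity has its own factor.

2. Select each factor's 20 leading genes and the highest 5% of its nonzero users. Over 200 samples of up to 100 cells, calculate median cell-cell and gene-gene Pearson correlations, with interferon or another coherent program for reference.

3. Recalculate gene correlations across equally sampled usage bins. Incoherence that persists at the top argues against a shared program.

4. In clones with 20 or more cells, measure median distance to the centroid in 30 principal components. Obtain the Spearman correlation of this dispersion with median usage.

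5. Give the null most of your attention. Take 1,500 variable genes plus the factor's top 50, permute each separately across cells, and refit at unchanged rank for 30 shuffles. Score null factors for cell similarity and correlation with the real dispersions. Use P = (1 + null values at least as extreme)/(1 + null factors), looking for unusually low similarity and high correlation.

6. Correlate all factors' clone-level usages with median ATAC entropy across cells at well-detected regulatory peaks. A positive relationship unique to yours is independent support.

7. Recheck associations after matching depth and within depleted clones. Compare the lines on these behaviors, whatever their gene overlap.

Agreement indicates a signature-poor axis of transcriptional variability. In that case, skip the panel and compare gemcitabine responses between high-usage and low-usage depleted clones. A factor that follows quality is technical, and mixed results leave it unresolved. Such axes have limited support, do not appear in every line, and have not been shown to cause adaptation.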